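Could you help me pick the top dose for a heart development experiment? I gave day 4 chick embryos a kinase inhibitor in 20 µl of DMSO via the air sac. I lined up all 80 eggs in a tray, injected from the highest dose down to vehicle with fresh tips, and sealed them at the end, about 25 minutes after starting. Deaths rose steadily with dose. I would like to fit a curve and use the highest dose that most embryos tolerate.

I would repeat the range finding before fitting anything. Your highest dose stood upright for most of the session, while your controls waited least, so dose and waiting time rose together. Early embryos float directly under the air sac of a standing egg, and a few minutes there after DMSO dosing reportedly kills more of them. No curve can separate those two explanations in your data.

1. Randomise fresh eggs in blocks containing every dose, and have hot paraffin and labels within reach.
2. Finish each egg individually: inject it, seal it and turn it onto its side within seconds. This is the change that matters most, because shuffling the order alone would still endanger every group.
3. Keep them lying down in the incubator.
4. Include uninjected eggs. The posture warning has no controlled test behind it, so confirm that your vehicle group now survives about as well as they do.
5. Fit the new curve, choose your top dose, and assay a few embryos per dose to confirm that the inhibitor gets in.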